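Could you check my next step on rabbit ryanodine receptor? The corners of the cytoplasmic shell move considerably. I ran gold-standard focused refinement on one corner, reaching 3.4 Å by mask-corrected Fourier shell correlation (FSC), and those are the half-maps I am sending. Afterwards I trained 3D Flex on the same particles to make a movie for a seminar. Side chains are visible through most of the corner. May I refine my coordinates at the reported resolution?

Yes, go ahead. Extra caution is needed when both half-maps are reconstructed through one learned deformation model, which can give them correlated background noise that a tight mask conceals. Yours came from gold-standard focused refinement before 3D Flex was trained, so making the movie cannot have affected them. Read the corrected FSC at 0.143 as usual, estimate local resolution, and sharpen accordingly. Refine the corner directly against this map, building side chains wherever the density supports them. Finish with your normal geometry checks and a model-map FSC.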